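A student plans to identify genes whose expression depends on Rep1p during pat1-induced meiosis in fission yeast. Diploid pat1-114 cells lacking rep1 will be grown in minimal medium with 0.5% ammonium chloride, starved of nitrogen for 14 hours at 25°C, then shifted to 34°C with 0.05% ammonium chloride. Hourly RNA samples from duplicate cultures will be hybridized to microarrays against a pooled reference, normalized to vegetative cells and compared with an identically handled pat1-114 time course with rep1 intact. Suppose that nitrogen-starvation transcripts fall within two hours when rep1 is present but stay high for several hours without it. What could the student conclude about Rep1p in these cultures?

The shift changes temperature, inactivates Pat1p and restores some nitrogen, and each of these can affect starvation transcripts. Both strains receive the same treatment, however, so the treatment alone cannot explain their difference. It could make the requirement for Rep1p more prominent than in normal meiosis, where nitrogen is not restored, but that limits generalization without undermining a conclusion about these cultures.

A more direct concern is that the added nitrogen might run out in one strain and keep it starved. Ammonium chloride at 0.05% is about 9 mM, supplying roughly 130 mg of nitrogen per litre. A typical culture containing roughly 0.2 g of dry cells per litre, at no more than about 10% nitrogen, would need only around 20 mg per litre to double its mass. Exhaustion within two hours would require several times that uptake from cells that are barely growing, so it is implausible.

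Timing also deserves consideration. Yeast messenger RNAs typically have half-lives of tens of minutes, so two hours allows a large fall once transcription stops. Persistence for several hours implies continued synthesis or considerable stabilization, and it exceeds any likely small offset between cultures. However, Rep1p is needed for premeiotic DNA replication, which normally occurs at roughly two hours in this system. The mutant may therefore retain these transcripts because it stalls early or fails to induce a repressor. That is a likely route for the effect, but it is still a dependence on Rep1p.

The student can conclude that Rep1p is required, directly or indirectly, for the timely decline of nitrogen-starvation transcripts in these pat1-induced cultures. The result does not show that Rep1p itself represses their promoters, or that the requirement is equally strong in meiosis with normal Pat1p.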